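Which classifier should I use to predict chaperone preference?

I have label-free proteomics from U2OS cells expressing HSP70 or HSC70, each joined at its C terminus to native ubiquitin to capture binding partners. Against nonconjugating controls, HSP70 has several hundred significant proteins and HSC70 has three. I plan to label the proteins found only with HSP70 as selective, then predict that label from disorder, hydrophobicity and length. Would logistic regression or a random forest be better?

Neither will help until you replace the labels. With an almost empty HSC70 list, your selective class is simply everything HSP70 caught, including any shared partners.

Native ubiquitin is the first suspect. In this kind of trap, called UBAIT, it can wipe out an HSC70 list that would otherwise run to many hundreds, while HSP70 looks healthy. HSC70 helps deliver proteins for degradation, and chains on the fused ubiquitin's lysine 48 probably condemn the bait along with its partners. No class weighting can recover those missing measurements.

Here is how to obtain labels worth modeling.

1. Check residue 48 in the plasmids, then remake both fusions with K48R ubiquitin. Changing only HSC70 would confound chaperone identity with ubiquitin type.
2. Pair each with a control missing ubiquitin's final two glycines (ΔGG), and include ubiquitin alone. Verify by blot that each active bait gives a ladder and its ΔGG partner does not.
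3. Collect roughly twelve active and twelve ΔGG denaturing purifications for each chaperone.
4. Scale intensities to recovered bait, impute gaps from the bottom 5% of intensities, and compute enrichment = mean active / mean ΔGG.
5. Shuffle sample labels 1,000 times for p-values, apply a 5% false discovery rate, and discard hits shared with ubiquitin alone.
6. Confirm that HOP, HIP and HSP90 appear. Repeat independently and train on recurring hits, since half or more of one list may not return every time.
7. If you want to model clients specifically, keep proteins lost with a substrate-binding mutant, such as HSC70 V438F.

Then start with logistic regression, which is easier to interpret.

The degradation mechanism is an inference, and support is limited to one cell line. Test a few apparent preferences in your U2OS cells by proximity biotinylation, which involves no ubiquitin fusion.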